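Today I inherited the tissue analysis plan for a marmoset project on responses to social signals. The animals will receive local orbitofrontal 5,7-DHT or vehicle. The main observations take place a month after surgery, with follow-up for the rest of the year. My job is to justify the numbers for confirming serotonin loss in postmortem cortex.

A year-end assay could make a successful lesion look absent. In rats, orbitofrontal serotonin can climb from about a fifth of normal to normal within roughly three months. Marmosets can recover too, but I cannot borrow the rat timetable, so I'll pilot the timing. I'll base verification on separate, identically infused animals and shams collected at one month. With the pilot's estimates, 16 × (SD/difference)² + 1 per group gives about 80% power at two-sided 0.05. The final samples will describe recovery and won't determine exclusions.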